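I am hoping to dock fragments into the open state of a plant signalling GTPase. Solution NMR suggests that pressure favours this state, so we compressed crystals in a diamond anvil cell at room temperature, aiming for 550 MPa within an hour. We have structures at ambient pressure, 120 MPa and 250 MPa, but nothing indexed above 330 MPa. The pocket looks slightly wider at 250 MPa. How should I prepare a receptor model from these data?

Your 250 MPa structure may simply be the closed state under compression, so try for a structure beyond the transition before docking. The loss at 330 MPa could mark the very change you want. Rapid compression is thought to leave neighbouring molecules in different conformations, ruining diffraction, while an orderly switch of the lattice takes much longer. The most useful change is to give the crystal a night well below that pressure.

1. Stabilize the crystals in the pressure medium, and collect an ambient reference in it. Concentrated PEG, if you use it, can bind and order pocket loops by itself.
2. Plot resolution and cell volume from your ramps to confirm the threshold, sacrificing another crystal if the records are sparse. Do not take it from NMR, because packing shifts the equilibrium.
3. Bring a fresh crystal to about 220 MPa, two-thirds of the threshold, provided volume is still falling linearly there.
4. Leave it for 12–16 hours. Book your beamtime around this, and do not abandon the crystal because its spots fade somewhat.
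5. Remeasure the pressure and go on to 550 MPa. An untested but sensible pace is 50 MPa every 5–10 minutes.
6. Collect after pressure and cell dimensions stop drifting. Should diffraction disappear, start afresh with a longer wait or another holding pressure, rather than counting on recovery at the target.

Before preparing the receptor, look for a break in the volume curve, possibly upward, and for clear density showing a rearranged pocket relative to the reference. Check that the moving residues agree with your NMR data.

Experience with this procedure is limited, and the best duration and pressure are unknown. If the protein unfolds or the open state cannot fit this packing, waiting is unlikely to help, and you will need another route to the model.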